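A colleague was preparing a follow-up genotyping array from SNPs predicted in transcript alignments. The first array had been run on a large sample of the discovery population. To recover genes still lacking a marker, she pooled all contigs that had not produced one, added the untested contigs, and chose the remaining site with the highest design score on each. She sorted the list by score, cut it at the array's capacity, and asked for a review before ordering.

Split the unproductive contigs by what happened to their first assay, and move the monomorphic ones to the end of the list. This matters more than any other revision.

A design score estimates whether an assay will work, and says little about whether the site varies. When a working assay finds no variation, the prediction may have come from faulty reads or a rare haplotype, and those same reads often support the contig's other candidates. An assay that fails outright has probably met a local obstacle, such as an intron or a variant beneath an oligo. Another site on that contig is about as promising as one on an untested contig, and yields roughly one and a half times as well as a monomorphic retry.

The list should be rebuilt in this order.

1. Label each tested contig as failed, monomorphic, polymorphic or probably paralogous, using observed heterozygosity above about 0.9 for the last label.
2. Draw first on untested and failed contigs, with similar priority, and keep new oligos off the failed sites.
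3. Admit monomorphic contigs only for spare places or essential genes. Where other contigs need two assays per marker, allow three for these.
4. Favour sites whose minor allele appears in more than two reads, ideally from separate individuals, and apply this to hand-picked sites too. This cutoff is reasonable but untested, and it selects for common alleles.
5. Multiply the first array's success rate by the polymorphic share of its working assays. Forecast that yield for untested and failed contigs, and two-thirds of it for monomorphic ones.
6. After genotyping, estimate both rates per category with binomial confidence intervals, and revise the priorities.

The last step is needed because support for this ranking is slender. In particular, failures may repeat more often in a species with short exons or very dense polymorphism.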